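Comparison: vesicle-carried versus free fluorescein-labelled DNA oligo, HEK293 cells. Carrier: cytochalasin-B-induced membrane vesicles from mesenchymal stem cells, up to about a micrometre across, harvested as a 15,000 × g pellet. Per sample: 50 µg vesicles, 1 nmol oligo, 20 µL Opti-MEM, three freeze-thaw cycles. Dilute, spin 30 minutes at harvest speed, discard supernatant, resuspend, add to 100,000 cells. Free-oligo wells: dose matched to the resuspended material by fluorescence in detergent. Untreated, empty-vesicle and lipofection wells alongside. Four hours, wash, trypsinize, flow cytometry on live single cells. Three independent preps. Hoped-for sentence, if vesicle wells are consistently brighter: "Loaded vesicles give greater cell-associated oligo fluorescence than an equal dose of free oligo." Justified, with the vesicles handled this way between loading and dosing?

Let's follow the vesicles through the handling. Three freeze-thaw cycles can rupture or fragment them, and the smaller pieces may no longer pellet at 15,000 × g. So you could discard some vesicles, along with much of the oligo. But they were selected by pelleting at that speed, so the spin suits whatever stays near its original size, and you match the free dose to what you actually resuspend. Poor recovery would lower both doses together. It could cost you signal, but it wouldn't manufacture an advantage.

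What about free oligo carried over with the pellet, or leaking out afterwards? That counts towards the measured dose and then behaves like the oligo in the comparison wells, so it should narrow the gap. Some oligo may also be stuck to the outside of vesicles or caught in clumps, but your sentence doesn't claim encapsulation.

The matching itself could go wrong if tightly packed fluorescein quenched itself, because you'd underestimate the vesicle dose and give the free wells too little. Reading in detergent deals with that by dispersing the membranes and releasing the dye. Fluorescein also dims in acidic endosomes, so the two routes might give different brightness per molecule. That would matter for a claim about the number of molecules delivered, but you're claiming fluorescence.

Could the cytometer be seeing something else? Micrometre vesicles are roughly a tenth of the diameter of a HEK293 cell, so loose ones should fall outside the live single-cell gate. Any autofluorescence added by the vesicle material will show in the empty-vesicle wells, and lipofection tells you the label is detectable.

Then there are vesicles that stay stuck to cells through washing and trypsin. Some may well do so, and large ones may settle onto the monolayer, giving them more contact than dissolved oligo gets. Those would undermine a claim of internalization or cytosolic delivery. Here, though, surface-bound oligo is cell-associated, and settling is just one way a carrier could produce that result.

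So none of these undoes the comparison you've worded. Go ahead as planned. If the loaded-vesicle wells are consistently brighter across the three preps, beyond any empty-vesicle background, the sentence is justified.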